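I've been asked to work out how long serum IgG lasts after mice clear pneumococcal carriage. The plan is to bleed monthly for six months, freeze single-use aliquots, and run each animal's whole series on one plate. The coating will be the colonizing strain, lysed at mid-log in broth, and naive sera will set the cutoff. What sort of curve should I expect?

Drift between runs is the obvious worry, but each series shares a plate.

What bothers me more is that I'd be measuring the memory of one form of an organism with another form. Different forms contain different proteins, so part of a response can be invisible from the start.

My mice will have seen nasal biofilms, and broth cells probably supply too little of some of those antigens. I expect a low curve. It might also reach the cutoff early, making me call the response short-lived, though that part is only a suspicion.

Carriage sera do react more strongly with biofilm lysate when the strain is a good former, so I'll check mine with crystal violet first. Then I'll lyse washed 24-hour biofilms and mid-log cells identically, coat each at 2 µg/mL, and run every bleed and the naive sera on both. If broth is cutting the curve short, late bleeds should stay positive on biofilm lysate. I won't record a response as gone until I've read both.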